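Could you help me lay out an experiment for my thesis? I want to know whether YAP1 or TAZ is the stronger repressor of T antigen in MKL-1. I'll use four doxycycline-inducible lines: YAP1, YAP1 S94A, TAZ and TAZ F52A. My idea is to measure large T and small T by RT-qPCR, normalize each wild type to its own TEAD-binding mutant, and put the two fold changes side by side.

Add a fifth line, with inducible GFP in the same vector, and make it the common reference. Both mutants increase T antigen transcripts in MKL-1, whereas the wild types reduce them by around half. Each of your ratios would be inflated, and the apparent winner could simply be the protein whose mutant raises T antigen more.

1. Grow biological replicates of all five lines with and without 2 μg/mL doxycycline, and run the RT-qPCR after 3 days.
2. Express each of the four constructs relative to induced GFP. Check whether GFP induction itself moves T antigen, which would suggest a nonspecific effect.
3. Should the uninduced lines disagree, use each line's log2(induced/uninduced) minus that of GFP.
4. Renew medium and doxycycline in parallel cultures on day 3, then blot for large T on day 6, since qPCR can leave a twofold change short of significance.

Rank YAP1 and TAZ by their decreases from GFP, and use the mutants to judge whether each decrease needs TEAD binding.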